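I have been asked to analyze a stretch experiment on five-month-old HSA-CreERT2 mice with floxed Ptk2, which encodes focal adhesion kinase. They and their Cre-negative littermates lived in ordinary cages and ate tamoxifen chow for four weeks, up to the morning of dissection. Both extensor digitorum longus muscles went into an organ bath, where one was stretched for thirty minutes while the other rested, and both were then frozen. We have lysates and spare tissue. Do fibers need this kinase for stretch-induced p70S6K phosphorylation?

Dosing right up to harvest makes me ask which cells were exposed. I can trust this driver as fiber-specific only while satellite cells are quiescent. During days of overload, their differentiating progeny switch on the skeletal actin promoter, and tamoxifen appears to delete the gene in them too, probably before fusion. That evidence is indirect and laboratories disagree, so anyone overloading these mice should check sorted myogenic cells for recombination. For such a study I would finish dosing two weeks before surgery and measure whatever expression fusion restored.

These muscles, however, were undisturbed throughout dosing. Their only stimulus came after dissection and lasted half an hour, far too little time for satellite cells to differentiate or fuse. The ordinary fiber-specific reading holds, and there is no reason to repeat the work with a washout.

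I will confirm loss of the kinase in the rested muscles, allowing for some signal from other cell types. Then I will normalize phosphorylated to total p70S6K and test the genotype-by-stretch interaction, pairing muscles within each mouse. A smaller response in the knockouts would support a requirement in fibers.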